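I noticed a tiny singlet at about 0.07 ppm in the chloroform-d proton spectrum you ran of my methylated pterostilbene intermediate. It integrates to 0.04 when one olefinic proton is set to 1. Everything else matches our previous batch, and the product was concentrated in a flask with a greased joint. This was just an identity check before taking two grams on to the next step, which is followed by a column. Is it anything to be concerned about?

No, that's almost certainly silicone grease from the joint, which appears at 0.07 ppm in chloroform-d. With six protons per repeat unit, your integral corresponds to about 0.7 mol% of those units, or roughly 0.2% by weight. That is only 3 to 4 mg in your two grams.

Carry on with the next step as planned. Grease is unreactive under most conditions and generally runs near the solvent front, so keep the earliest column fractions separate from your product.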